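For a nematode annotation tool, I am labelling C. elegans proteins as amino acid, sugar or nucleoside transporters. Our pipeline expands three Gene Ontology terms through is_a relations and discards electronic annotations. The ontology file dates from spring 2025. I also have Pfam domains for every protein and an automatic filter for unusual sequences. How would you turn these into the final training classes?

Start with the expanded term lists, because a mistaken is_a relation turns good annotations into bad labels. In the 2025-03-16 release, GO:0004970, which covers glutamate-gated ion channels, falls under amino acid transport activity, GO:0015171. Worm receptors such as GLR-1 respond to glutamate but let inorganic ions through. See whether your file contains that path.

Display each root and descendant beside its definition and directly annotated proteins. Wherever a term brings in proteins, decide whether it describes moving your substrate across a membrane. If it does not, follow its ancestry to the mistaken relation and discard the misplaced term with its entire subtree. Fill the classes from unpropagated annotations to the surviving terms, allowing a protein to stay whenever it has a valid annotation of its own there.

Use Pfam to verify that the receptor family has disappeared and familiar carriers have survived. Your sequence filter is only a secondary check, since several related channels can make one another look normal.

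How widespread these errors are is unknown, so read all three lists and prune only where definitions fail.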